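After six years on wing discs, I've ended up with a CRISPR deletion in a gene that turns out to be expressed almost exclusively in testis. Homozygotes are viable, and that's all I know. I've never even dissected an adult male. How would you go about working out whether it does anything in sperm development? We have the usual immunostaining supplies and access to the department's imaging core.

Start with a fertility test, then look at live testes to find where development stops.

1. Cross 15 to 20 young homozygous males singly to three wild-type virgins each at 25°C, alongside background-matched controls. Remove parents after five days and count offspring.
2. Keep other males away from females for three days, then dissect in PBS. Grip the front of the abdomen and pull the genitalia away. The testes are the two coiled tubes, each leading into a seminal vesicle, which should be full of motile sperm. Practise on red-eyed males, whose testes are yellow.
3. Tear testes open, lower a coverslip and wick out buffer while watching under phase contrast. Each round spermatid should have one pale nucleus beside one similarly sized dark mitochondrial body. Unequal sizes or extra nuclei suggest meiotic defects. Check for elongated bundles too.
4. Fix whole testes in 4% formaldehyde for 20 minutes and stain with phalloidin and DAPI, as for discs. Look for bundled, needle-shaped nuclei and actin cones travelling together as they separate the 64 spermatids.

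Confirm any phenotype over a deficiency or by rescue. If males are sterile despite motile sperm, check transfer and storage in mated females. If everything looks normal, try sperm competition and look for a paralog, since ordinary crosses miss modest defects. Even fertile males with tidy cones can have bundles that never separate. Before calling development normal, ask the core for electron microscopy of mature bundles alongside controls, checking both that each spermatid has its own membrane and that its excess cytoplasm is gone.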